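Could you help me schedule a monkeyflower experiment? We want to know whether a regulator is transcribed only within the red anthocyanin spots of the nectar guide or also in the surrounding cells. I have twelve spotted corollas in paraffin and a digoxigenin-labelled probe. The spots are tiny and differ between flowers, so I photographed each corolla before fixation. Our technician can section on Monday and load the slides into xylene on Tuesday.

Reserve microscope time before Tuesday's xylene, because the spots may still be visible. Snapdragon pigments can persist in wax and vanish during subsequent processing, but that qualitative observation needs checking on an unstained monkeyflower section.

If the spots are crisp, photograph all sections in wax, recording their positions. Check the pictures, hybridize, and photograph the same fields again. Match each pair by anatomy, then outline spots and signal independently. Tiny spots are hard to place from corolla photographs once tissue has shrunk, so keep those as your fallback if colour has faded or spread.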